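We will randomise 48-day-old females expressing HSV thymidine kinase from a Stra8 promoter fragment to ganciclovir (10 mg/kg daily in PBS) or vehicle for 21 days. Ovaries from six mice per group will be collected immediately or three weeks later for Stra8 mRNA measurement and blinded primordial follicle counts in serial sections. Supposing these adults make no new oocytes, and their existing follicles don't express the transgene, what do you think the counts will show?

Ganciclovir kills efficiently when viral thymidine kinase phosphorylates it and the resulting triphosphate is incorporated during DNA replication. Under the stated assumptions, existing follicles lack the enzyme, and there is no supply of new oocytes to interrupt.

The main alternative is toxicity independent of the transgene. Host kinases activate ganciclovir weakly, and prolonged dosing can damage proliferating tissues, notably the testis. Primordial oocytes, however, are arrested in meiotic prophase with nuclear DNA replication complete, and their surrounding granulosa cells are largely quiescent. To be evident with six mice per group, toxicity would have to remove roughly a quarter or more of the reserve, which is unlikely at 10 mg/kg daily. Any effect on dividing granulosa cells would fall mainly on growing follicles. Drug-treated nontransgenic littermates would become important if a deficit did appear.

Primordial counts should therefore be similar in ganciclovir and vehicle groups, both at the end of treatment, at about 69 days of age, and three weeks later, at about 90 days. Both groups should decline modestly through normal recruitment and atresia, perhaps by roughly 10–20% between collections, although variation among mice may obscure this. There should be no drug-specific depletion and no rebound after withdrawal. Stra8 mRNA should be very low or undetectable in both groups, and a trace signal would not itself indicate new oocytes.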